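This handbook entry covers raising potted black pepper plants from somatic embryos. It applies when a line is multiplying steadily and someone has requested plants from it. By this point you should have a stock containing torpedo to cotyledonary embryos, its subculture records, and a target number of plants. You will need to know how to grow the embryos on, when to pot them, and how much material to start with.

The most important choice is to convert embryos on glucose. Raising sucrose to 3% produces many plantlets, but they are glassier and weakly rooted, and about half die in hardening even after charcoal rooting. Glucose produces thick, branched taproots, and nearly all plantlets should survive direct potting.

1. Maintain stocks in darkness on hormone-free Schenk and Hildebrandt (SH) medium with 10 g/L sucrose, since 3% glucose suppresses multiplication.
2. Make conversion medium from full-strength, hormone-free liquid SH and 30 g/L glucose, omitting sucrose entirely. Set the pH to 5.8 and autoclave for 15 minutes at 121°C. Avoid substitutes, because fructose thins the roots, glucose-fructose mixtures root less well, and maltose and sorbitol give unhealthy plantlets.
3. Add about 50 mg of torpedo to cotyledonary embryos to 50 mL in each 250 mL flask, counting them so that yield can be calculated. Shake at about 25°C with 16-hour days.
4. Change the medium on day 15 to replenish nutrients.
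5. At about day 30, grade taproot thickness, branching and glassiness, because a simple root count passes weak plantlets too.
6. Put green, thick-rooted plantlets straight into equal parts sand and potting soil. Only poorly rooted ones need solid Woody Plant Medium with 2% sucrose and 0.1% activated charcoal.
7. Keep pots under moistened clear bags for 15 days to limit water loss. Hold the room at about 25°C and 70% humidity with 16-hour days.
8. Calculate yield as conversion fraction times survival fraction, so that both losses count. Divide the plant target by this yield to obtain the embryos required.

Support for this procedure is limited to one laboratory and two closely related varieties, and greenhouse survival may be lower. Before scaling up any line, carry at least three flasks each of glucose and sucrose through hardening and keep the sugar with the better yield.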